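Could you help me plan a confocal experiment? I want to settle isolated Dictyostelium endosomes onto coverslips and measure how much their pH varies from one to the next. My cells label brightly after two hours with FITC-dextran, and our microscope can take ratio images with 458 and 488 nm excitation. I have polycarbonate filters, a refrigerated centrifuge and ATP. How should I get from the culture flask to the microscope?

The customary choice is a cytosol-like KCl buffer, but above roughly 25 mM monovalent ions these endosomes can stick together and lose acidity. You could end up scoring partly neutralized clumps as single organelles, and adding ATP on the stage may not rescue them.

From lysis onward, use 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol, brought to pH 7.3 with Tris.

Push the chilled cells twice through a 5 µm filter. At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Collect the endosomes at 20,000×g for ten minutes. Take them up in the same buffer plus 1 mM ATP and 10 mg/ml bovine serum albumin, and image promptly. Use that buffer for coverslip rinses too, and calibrate ratios on the microscope itself.

Not every laboratory sees this salt sensitivity, so first image small preparations made at several salt concentrations with matched osmolarity, scoring both pH and clumps.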